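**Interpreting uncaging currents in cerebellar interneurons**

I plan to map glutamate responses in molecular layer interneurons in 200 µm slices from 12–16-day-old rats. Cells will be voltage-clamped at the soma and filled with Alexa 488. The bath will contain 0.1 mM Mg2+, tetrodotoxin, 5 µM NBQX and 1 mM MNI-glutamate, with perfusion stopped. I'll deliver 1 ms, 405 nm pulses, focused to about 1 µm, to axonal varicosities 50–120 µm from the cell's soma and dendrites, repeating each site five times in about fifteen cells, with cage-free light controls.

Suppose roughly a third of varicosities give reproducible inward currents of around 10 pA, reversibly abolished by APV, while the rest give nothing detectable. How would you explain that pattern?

Let's start with what carries the current. With AMPA receptors and spikes blocked and magnesium low, reversible block by APV points to NMDA receptors, and the cage-free controls cover light artefacts. At a few picoamps per channel, 10 pA means only a handful of channels open at once.

We should then ask whether glutamate could be reaching the cell's dendrites. Even if we generously release 1 mM throughout ten femtolitres, spreading that over a 50 µm radius leaves roughly 20 nM before uptake, about a hundredth of what half-activates these receptors. It would also take around a second to arrive. Stopping perfusion doesn't change that dilution, and diffusion wouldn't readily explain why other varicosities at similar distances are silent. An electrically coupled neighbour's dendrite could lie closer, but only a small fraction of its current would reach our pipette, so that is an unlikely general explanation.

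Next, what differs between responsive and silent sites besides their receptors? Deeper sites receive less light, and distant ones suffer more cable filtering, so these losses won't cancel exactly. However, NMDA currents are slow and should survive this length of axon reasonably well. The losses could hide a one- or two-channel response, but they would explain the whole pattern only if failures clustered at deep or distant sites, which we can check from the Alexa images.

The likeliest explanation is therefore that these young interneurons have functional axonal NMDA receptors, distributed unevenly, with about a third of varicosities carrying enough at or near them to give a detectable somatic current. We should treat that third as a lower bound on the fraction bearing receptors, since silent sites may have just a few. Moving the spot several micrometres off a responsive varicosity and seeing the current fall away would confirm the localisation.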